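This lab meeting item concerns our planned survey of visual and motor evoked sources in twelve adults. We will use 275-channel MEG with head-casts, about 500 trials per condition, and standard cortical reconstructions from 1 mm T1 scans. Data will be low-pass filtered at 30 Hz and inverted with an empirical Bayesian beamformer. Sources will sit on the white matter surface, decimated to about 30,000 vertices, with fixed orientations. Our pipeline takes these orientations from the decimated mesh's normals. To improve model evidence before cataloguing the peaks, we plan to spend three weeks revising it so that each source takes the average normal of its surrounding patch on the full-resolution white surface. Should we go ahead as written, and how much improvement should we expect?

Your revision pays off only if patch averaging brings the orientations appreciably closer to those of the cortical columns.

Assuming 180,000 mm² of cortex, each source covers 180,000/30,000 = 6 mm², a patch about 2.4 mm across. With an assumed curvature radius of 5 mm, the normal turns by 1.2/5 = 0.24 radians, or 14 degrees, from centre to edge. That is a rough scale for decimation error, but it would be minor on threefold flatter banks and serious in tighter folds, so it doesn't settle the benefit.

Could other errors hide any gain? Head-casts limit movement and coregistration error, and 500 trials reduce noise by √500, about 22-fold, so orientation could well matter. The 30 Hz filter doesn't remove that sensitivity, because orientation determines the spatial field pattern.

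The weaker link is whether your replacement is different enough. A decimated vertex normal already averages adjoining faces spanning a few millimetres. The area-weighted mean normal of a patch is fixed by its boundary, so fine and coarse meshes covering the same patch should largely agree, except where decimation has distorted it. You could spend three weeks nearly reproducing your current vectors. Both methods also assume that columns leave the white surface perpendicularly, although they bend and fan within folds.

Your standard reconstructions should already offer an alternative: the vector from each white vertex to its corresponding pial vertex. This adds information about the course through the cortex and needs only a subtraction, although segmentation errors at 1 mm could still affect it.

I would not go ahead as written. Use the white-to-pial vectors instead. I expect little or inconsistent gain from patch averaging and, with moderate confidence, more from these vectors, with most peaks moving only modestly. The facts given cannot support a numerical gain in log evidence. Before cataloguing, compare the new and current orientations on identical data from two or three participants, looking for consistent log evidence gains above three.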